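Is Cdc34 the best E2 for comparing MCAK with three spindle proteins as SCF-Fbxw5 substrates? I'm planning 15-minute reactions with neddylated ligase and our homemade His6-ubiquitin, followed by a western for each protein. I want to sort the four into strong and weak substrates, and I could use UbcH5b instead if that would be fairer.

Cdc34 is much more efficient on MCAK, but change your ubiquitin. With either E2, MCAK looks weak with His6-ubiquitin and is modified much faster with untagged. The cause isn't settled, nor is whether your spindle proteins are affected, so your categories could mislead you.

Use 75 µM untagged ubiquitin, 0.2 µM substrate, 170 nM E1, 0.25 µM Cdc34 and 0.05 µM ligase with ATP at 30°C. Sample up to 15 minutes, include no-ligase lanes, and sort the four by their conversion before it plateaus.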